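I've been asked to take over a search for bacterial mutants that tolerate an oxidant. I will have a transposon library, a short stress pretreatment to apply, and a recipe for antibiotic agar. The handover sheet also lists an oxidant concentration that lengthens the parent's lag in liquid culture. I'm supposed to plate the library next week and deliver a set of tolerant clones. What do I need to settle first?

The number I really need is missing, because the sheet describes untreated cells in liquid and I'll be plating stressed cells on antibiotic agar. That can matter enormously. With diamide, a heat-shocked *Bacillus subtilis* DB430 ΔlipA library makes no colonies in 40 hours on kanamycin plates at a fifth of the dose that just delays the unshocked parent in broth. I can't assume the same ratio, and I don't want to lose a round to blank plates.

So I'll first make six fresh plates, starting at the liquid concentration and halving each time, and a seventh without oxidant. They all get my real library, pretreatment, antibiotic and cell density. I'll look at 16, 24 and 40 hours.

Overgrowth everywhere sends me higher, and growth on the seventh alone sends me lower. A lawn next to a blank means filling in that interval. Nothing on the seventh means sorting out viability. Whichever concentration leaves a few well-separated colonies goes into the full batch, and I'll retest every clone against the parent before handing it over.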